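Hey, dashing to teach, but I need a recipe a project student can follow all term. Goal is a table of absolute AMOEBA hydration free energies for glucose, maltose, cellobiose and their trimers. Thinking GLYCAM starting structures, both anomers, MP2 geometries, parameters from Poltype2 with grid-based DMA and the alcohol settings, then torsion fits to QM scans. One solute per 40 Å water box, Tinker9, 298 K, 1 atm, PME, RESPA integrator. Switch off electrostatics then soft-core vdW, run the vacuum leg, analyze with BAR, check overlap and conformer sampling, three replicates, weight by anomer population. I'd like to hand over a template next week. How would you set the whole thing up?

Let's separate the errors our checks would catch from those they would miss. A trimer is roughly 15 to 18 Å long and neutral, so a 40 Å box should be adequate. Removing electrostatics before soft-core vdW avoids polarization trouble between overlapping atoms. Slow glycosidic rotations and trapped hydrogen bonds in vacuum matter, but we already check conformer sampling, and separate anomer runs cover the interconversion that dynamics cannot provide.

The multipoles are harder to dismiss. All our checks take them as given, so let's ask which assumption in them remains untested. We calculate them for each sugar, but the alcohol settings then shrink the hydroxyl oxygen quadrupoles by an empirical factor, usually 0.7, chosen for small alcohols. Those quadrupoles help represent the lone pairs that water binds. We would repeat the adjustment five times in glucose and eleven times in a trimer, and neither torsion fitting nor the vacuum leg would cancel an error in binding to water.

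We cannot work out from principles whether that factor transfers. The little evidence we have from numerical experiments indicates that it transfers poorly to dilute glucose: hydration comes out several kcal/mol less favorable than the commonly used value, and each added ring enlarges the shift. Full quadrupoles largely close the gap, with the caveat that the experimental value is indirect and uncertain.

I would keep the recipe but leave hydroxyl oxygen quadrupoles unscaled. If Poltype2 has already applied 0.7, we divide every component of those quadrupoles by 0.7 before fitting torsions. As an opening check, the student runs glucose at both settings and compares the anomer-weighted results with roughly −25.5 kcal/mol.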